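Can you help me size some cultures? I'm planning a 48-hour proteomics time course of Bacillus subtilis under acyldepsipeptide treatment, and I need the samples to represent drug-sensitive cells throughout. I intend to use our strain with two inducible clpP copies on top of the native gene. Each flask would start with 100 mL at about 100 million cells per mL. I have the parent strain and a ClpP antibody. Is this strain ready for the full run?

Plan as though the strain had one clpP gene. At about one resistant cell per million, your ten billion cells could include roughly ten thousand at the outset, and their descendants could dominate late samples. Three copies seem to demand three mutations, but engineered B. subtilis with two extra copies becomes resistant at roughly the single-copy frequency, with only one copy mutated.

Before the full run, plate independent cultures of the parent and your induced strain at the same multiple of their own minimal inhibitory concentrations. Similar resistant counts per viable cell mean the additions give no useful masking.

Blot ClpP with and without inducer and drug. Treatment induces the native gene, which then supplies most of the protein and gives the highest resistance when mutated. Correcting that imbalance is not an established way to restore masking.

In a pilot flask, count resistant and total viable cells at each time point. Sequence all copies and promoters from each resistance class before suspecting another target. Schedule your proteomics samples for the period in which sensitive cells still predominate.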